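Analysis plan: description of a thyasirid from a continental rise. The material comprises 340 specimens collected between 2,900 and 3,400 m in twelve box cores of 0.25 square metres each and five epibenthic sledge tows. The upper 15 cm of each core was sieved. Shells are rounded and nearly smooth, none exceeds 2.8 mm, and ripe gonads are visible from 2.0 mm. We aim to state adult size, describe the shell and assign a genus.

We will first establish whether our gear could have collected the largest animals. Bivalves can keep growing and changing shape after maturity, so ripeness does not settle this. Neither does agreement among stations, because all share the same shallow sampling.

1. We will tabulate lengths by gear, with penetration, sieved depth and area.

2. Most effort will go into finding trawl samples that brought up abundant sediment, including older regional collections. We will also inspect larger thyasirids sorted under other names. Deeper layers of any new cores will be sieved separately.

3. We will calculate what the cores could miss. Finding no large animals in area A gives a 95% upper density limit of about 3/A. Our 3 square metres therefore allow about one per square metre. Patchiness weakens this limit, and it says nothing about sediment below 15 cm.

4. We will arrange a growth series and plot height/length and width/length against length. We will score angularity, lunule, posterior sulcus, sculpture and lobing of the lateral pouches, whose weak development in small specimens can suggest the wrong genus. Shape that is still changing at the largest size will not be treated as final.

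5. Any larger candidates will be linked to our series by prodissoconch size and sculpture, or by DNA.

6. Maximum observed length and length of ripe specimens will be reported separately. If deep-digging, large-volume samples show the same ceiling, we will call the species minute with more confidence. If none are available, we will write: "Shell to 2.8 mm in the material examined, with ripe gonads at 2.0 mm. Larger individuals may have escaped the gear used, so full-grown size and shell form remain unconfirmed."

Evidence for overlooked adults is limited to a few field observations, and deep burial, rarity and patchiness are untested explanations. We will apply no correction factor.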